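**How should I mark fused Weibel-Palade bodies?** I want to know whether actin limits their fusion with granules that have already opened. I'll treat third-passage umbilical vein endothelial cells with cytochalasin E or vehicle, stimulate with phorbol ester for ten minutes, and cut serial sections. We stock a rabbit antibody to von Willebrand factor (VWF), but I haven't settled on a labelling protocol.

**Best answer**

Ask whether your label will meet its target while that target is still at work. Anything introduced to observe a live process can push it, with no sign of damage. Electrophysiologists face this when pipettes find few connections between neurons despite clean recordings, possibly because nucleotides leaking from the approaching tips quieten the synapses.

Your equivalent would be anti-VWF in the stimulation medium, where it traps the emerging cargo. That would inflate the apparent drug effect, and you would decide that actin chooses fusion partners.

Cytochalasin by itself keeps fused granules open for minutes, yet cumulative fusion stays near 10%. Antibody by itself changes little, so a vehicle control looks reassuring. The combination gives roughly 50%, probably because stuck cargo holds up clathrin-mediated retrieval of the granule membrane.

So stimulate without antibody, fix, and label external VWF with antibody and 10 nm gold, without permeabilising. Score the fraction of fused granules clearly touching another granule, and take your answer from these samples. Alongside them, run drug and vehicle with antibody during stimulation. Subtracting the first drug-minus-vehicle difference from the second measures the interaction.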